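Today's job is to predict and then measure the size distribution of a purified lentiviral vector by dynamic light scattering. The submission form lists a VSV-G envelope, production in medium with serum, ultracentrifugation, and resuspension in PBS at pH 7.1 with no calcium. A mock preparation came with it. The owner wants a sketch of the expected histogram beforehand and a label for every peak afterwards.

Before sketching anything, I need to judge how much serum protein remains per virion. Here there is very little, and without it these particles tend to cling to one another. I will draw the main peak at 400-500 nm, with some free virus. Drawing only 100-150 nm virions could put me out three- to fivefold.

I will read vector, mock and buffer with attenuation and position fixed, filtering only the buffer, and compare their correlation curves. My index is R = aggregate peak intensity / free-virus peak intensity, which is not a particle count ratio.

Next I will add increasing serum, up to 10%, at several vector dilutions, counting carryover and staying below pH 7.4. R should drop as serum per virion rises. Serum scattering also lowers R, so I want the dispersed signal to survive a 0.2 µm filter. Removal of the original large peak by anti-VSV-G antibody and magnetic beads would argue against unrelated debris.

These sizes come from one laboratory, so my labels stay provisional until the checks agree.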